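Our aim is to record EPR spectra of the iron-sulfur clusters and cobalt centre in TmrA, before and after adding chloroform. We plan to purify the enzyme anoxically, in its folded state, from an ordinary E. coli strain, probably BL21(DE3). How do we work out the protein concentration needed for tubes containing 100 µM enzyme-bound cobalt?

These signals come only from occupied metal sites. If f is moles of cobalt per mole of protein, bound cobalt equals f times the protein concentration, so you need 100/f µM protein. Doubling f halves that requirement.

In DH5α, pRSFDuet-BtuCEDFB roughly doubles TmrA's cobalt and iron, although the plasmid is nominally T7-driven and the strain lacks that polymerase. Your chloroform experiment also needs active enzyme, and trc-driven TmrA gives severalfold less lysate activity in BL21(DE3). Express from pTrcHisA in DH5α with that helper, measure f, and concentrate accordingly.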